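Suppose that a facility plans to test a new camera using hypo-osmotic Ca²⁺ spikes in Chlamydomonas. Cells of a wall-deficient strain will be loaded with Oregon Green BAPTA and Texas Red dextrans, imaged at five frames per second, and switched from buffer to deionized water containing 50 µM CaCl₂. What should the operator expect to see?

Spikes might be feared to fall between exposures, but a two-second event spans about ten frames at this rate.

The weaker point is the use of an incomplete cell as a positive control. A response known in whole cells may depend on the absent part, even where removing that part seems likely to intensify the stimulus.

In this case the part is the wall, and the operator should expect flat traces. Such strains are unusually responsive to salt but, on sparse evidence, unresponsive to hypo-osmotic shock. Loss of wall-membrane contacts is one possible reason. A perfectly good camera could therefore be rejected as insensitive.

The test should use a walled wild type with the same near-water stimulus. At least half of the cells should then show spikes averaging about 6% in the green/red ratio. To detect them, the operator should require a rise of more than 3% for two consecutive frames, after confirming that unstimulated cells rarely meet this criterion.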